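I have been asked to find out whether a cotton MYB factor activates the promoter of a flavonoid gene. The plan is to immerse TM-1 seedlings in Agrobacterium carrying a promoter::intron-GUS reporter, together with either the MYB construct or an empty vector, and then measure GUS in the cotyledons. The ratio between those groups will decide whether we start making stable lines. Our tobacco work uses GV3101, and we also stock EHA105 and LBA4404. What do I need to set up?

I should build this around EHA105 with 0.01% Tween 20. My ratio needs a denominator that is measurable and as little disturbed as possible. GV3101 can give only a tenth of LBA4404's signal, which could leave me dividing by noise. LBA4404 can give about four times EHA105's, but it induces the wound marker GhWRKY40 most. If my promoter responds to that stress, a raised baseline could hide activation by the MYB.

I'll soak surface-sterilized, seven-day-old seedlings for two hours in degassed half-strength MS (pH 5.8) with 3% sucrose and 165 µM acetosyringone. The vacuum, 0.7 kg/cm² for two minutes, comes before any bacteria, or the seedlings will die. Next they shake for five hours at 25 °C and 120 rpm in that solution with Tween and bacteria at a total OD600 of 0.8–1.0. Density affects both signal and marker, so the groups must match. Tween adds signal without adding marker induction, which Silwet L-77 cannot offer.

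After two washes, they go onto solid half-strength MS with kanamycin and rifampicin at 50 µg/mL each and no cefotaxime, under 16-hour days at 26/20 °C. I'll allow for about 40% not transforming and harvest on day five.

Activity will be 4-MU per minute per milligram of protein, with the same-strain promoterless value subtracted before I take the ratio. I'll also measure GhWRKY40 against GhUBQ7 by qRT-PCR, as 2^(−ΔΔCt) over mock.

LBA4404's advantage isn't established for weak promoters, so my first run will compare both strains using the reporter without MYB, 35S intron-GUS, and promoterless and mock controls, with at least three seedlings apiece. If EHA105 clears background, I'm settled. If it doesn't, LBA4404 must lift both reporters similarly, with tolerable marker induction. If it lifts only mine, hinting at infection-driven expression, or doesn't lift mine, I'll run the activation test in EHA105.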